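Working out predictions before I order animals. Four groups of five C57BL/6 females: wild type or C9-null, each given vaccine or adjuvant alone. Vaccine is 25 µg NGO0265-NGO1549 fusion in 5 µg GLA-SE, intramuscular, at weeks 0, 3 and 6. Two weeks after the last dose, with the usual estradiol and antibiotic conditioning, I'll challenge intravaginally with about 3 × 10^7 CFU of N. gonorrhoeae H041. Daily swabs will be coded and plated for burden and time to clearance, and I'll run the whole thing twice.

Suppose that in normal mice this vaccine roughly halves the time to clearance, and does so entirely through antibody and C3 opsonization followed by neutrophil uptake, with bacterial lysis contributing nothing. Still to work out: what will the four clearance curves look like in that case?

The knockouts lack C9 during immunization as well as challenge, so could they make poorer antibody? Complement helps B cells mainly through C3 fragments binding CD21 on B cells and follicular dendritic cells. C9 acts well downstream of that, and GLA-SE supplies strong TLR4 stimulation independently. With three doses, there is no good reason to expect an antibody deficit large enough to cost protection. C3b and iC3b deposition, C5a generation and neutrophil uptake also remain intact, so the knockouts retain everything this mechanism needs.

The four curves should fall into two pairs. Wild-type and C9-null mice given adjuvant alone should clear slowly and at about the same rate. Both vaccinated groups should clear in roughly half that time, with daily CFU falling earlier and a smaller area under the burden curve. For illustration, if controls have a median clearance of eight days, both vaccinated groups should be near four. Five mice per group will give coarse steps, but across both runs I expect a similar vaccine benefit in the two genotypes.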